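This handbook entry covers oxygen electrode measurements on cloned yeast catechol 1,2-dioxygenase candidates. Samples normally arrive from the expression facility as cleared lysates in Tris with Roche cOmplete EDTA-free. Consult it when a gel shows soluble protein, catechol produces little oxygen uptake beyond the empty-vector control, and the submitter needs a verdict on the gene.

1. Mark the result inconclusive. The cocktail can suppress nearly all activity, whichever instrument measures it.
2. Lyse halves of a fresh pellet with and without cocktail. Evidence covers only one enzyme, so each candidate needs checking.
3. Record background-corrected oxygen uptake promptly, because frozen or stored lysate can also read negative.
4. Treat some inhibitor-free lysate with cocktail, matching the earlier dose and duration. Losing the recovered activity confirms interference with a functional enzyme.
5. Question iron loading or annotation only if fresh, inhibitor-free lysate fails, since handling could otherwise explain the result.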